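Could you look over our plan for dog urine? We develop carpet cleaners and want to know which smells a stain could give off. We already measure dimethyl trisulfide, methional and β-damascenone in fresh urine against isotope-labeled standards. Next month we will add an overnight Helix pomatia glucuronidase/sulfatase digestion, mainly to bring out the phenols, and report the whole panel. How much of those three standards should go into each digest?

Let a small pilot decide. Those three look as though deconjugation should pass them by, but in human urine the snail preparation can raise them roughly ten- to thirtyfold. Spikes matched to fresh urine could therefore be far too small. The human evidence is limited, especially for damascenone, and dogs need their own figures. Split several urines, digest one portion of each, and divide treated by untreated concentration. For each compound, spike digests with that factor × fresh concentration × urine volume. Calibrate analyte-to-standard ratios between 1:5 and 5:1, and repeat anything outside with an adjusted spike.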